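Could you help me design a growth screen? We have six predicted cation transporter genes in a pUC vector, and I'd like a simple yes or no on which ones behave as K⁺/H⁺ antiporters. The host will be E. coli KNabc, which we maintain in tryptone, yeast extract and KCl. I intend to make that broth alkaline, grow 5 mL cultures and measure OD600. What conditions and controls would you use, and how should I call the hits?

The usual approach is to keep 87 mM KCl in the broth and test at pH 8.0, but that lets the negative controls grow. An antiporter then gives only a difference of degree. Moving to pH 8.5 stops the negatives, yet it can also stop a true positive and make you throw it away. Remove the added KCl and stay at pH 8.0.

1. Prepare three control strains in KNabc. Use your empty vector, a known K⁺/H⁺ antiporter (RDD or UmpAB), and Halomonas alkaliphila NhaD, a Na⁺/H⁺ antiporter that does not transport K⁺.

2. Make the test broth from 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris at pH 8.0. Add no KCl or NaCl. Make a pH 7.0 version too.

3. Preculture at pH 7.0, also without added KCl, until the OD600 is 1.0.

4. Put 50 µL into 5 mL of each broth, incubate at 37 °C, and read at 24 hours.

5. Do this with the controls first, and again for each new medium batch. All three should grow at pH 7.0, while only the K⁺ carrier should grow at pH 8.0. If NhaD grows where the empty vector fails, rescue is not specific to potassium. If the controls don't separate, try adjusting pH or KCl before continuing.

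6. Run your six genes beside the controls and score growth or no growth. Record failures as "no rescue" and keep the plasmids. The clean split is established for RDD and UmpAB, which both also carry Na⁺, and may not extend to K⁺-only, low-affinity or weakly expressed antiporters.

7. Follow up every grower, since a protein with higher sodium affinity than NhaD could be using trace Na⁺. Prepare everted vesicles, measure antiport with sodium-free KCl, and assign K⁺/H⁺ activity to the clones that pass.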